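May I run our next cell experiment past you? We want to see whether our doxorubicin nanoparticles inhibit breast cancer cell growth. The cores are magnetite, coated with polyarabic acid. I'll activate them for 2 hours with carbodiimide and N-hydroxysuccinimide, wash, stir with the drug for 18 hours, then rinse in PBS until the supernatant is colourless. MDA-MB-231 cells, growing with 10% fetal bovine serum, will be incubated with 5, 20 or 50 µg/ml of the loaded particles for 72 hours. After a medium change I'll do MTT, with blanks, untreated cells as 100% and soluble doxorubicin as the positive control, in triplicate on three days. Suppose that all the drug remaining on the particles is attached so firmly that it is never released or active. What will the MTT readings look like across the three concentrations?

If the bound doxorubicin is never released or active, I am really asking what coated magnetite does to these cells and to the assay, since the rinsed particles have no drug effect to offer.

Could the carrier itself be toxic? Iron oxide can cause oxidative stress, but polysaccharide-coated magnetite in serum is generally well tolerated at 5–50 µg/ml, and substantial killing usually takes higher doses. The coupling reagents should be washed away or hydrolysed long before dosing. I might see a small dip at the top concentration, but I would not expect anything resembling doxorubicin's effect.

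Could the dark particles inflate the absorbance? In a 100 µl well, the highest dose is only 5 µg, and the medium change removes much of that. What remains on or inside cells might add roughly a few hundredths of an absorbance unit, against a typical formazan signal near one. Cell-free blanks would not fully correct for this, but it is too small to change the picture.

I therefore expect essentially flat readings, close to the untreated 100% at 5, 20 and 50 µg/ml, roughly within 10–15%, with no convincing dose response. Soluble doxorubicin at around micromolar concentration should lower the signal markedly over 72 hours, showing that the cells and assay respond. Drug-free particles at matching doses would be useful for attributing any inhibition you do see, but under your supposition the loaded particles will not appreciably inhibit growth.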